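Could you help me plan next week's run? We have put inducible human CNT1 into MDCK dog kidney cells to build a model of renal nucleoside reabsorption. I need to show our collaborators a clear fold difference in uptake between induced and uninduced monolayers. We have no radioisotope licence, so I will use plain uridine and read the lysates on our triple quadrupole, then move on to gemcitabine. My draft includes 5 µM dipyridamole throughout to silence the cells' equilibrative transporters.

Each uridine peak reflects what entered or was already inside, less whatever escaped or was metabolised. Closing the exits with dipyridamole may therefore lift your controls enough to shrink the fold difference, even as induced readings grow.

This is unverified in MDCK cells, so run your draft beside 50 nM NBMPR and inhibitor-free buffer, giving each uridine-free blanks to reveal retention. Keep whichever maximises induced divided by uninduced, leaving blanks unsubtracted. NBMPR is my first bet. Then choose afresh for gemcitabine, which has no native pool and may favour dipyridamole.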